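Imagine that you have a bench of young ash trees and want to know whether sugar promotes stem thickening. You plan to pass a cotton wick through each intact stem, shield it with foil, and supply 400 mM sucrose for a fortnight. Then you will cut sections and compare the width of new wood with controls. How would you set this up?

Think about that piece of cotton. Water evaporates from it and sugar stays behind. In roses, solutions of 300 mM or stronger crystallize along the wick even with shielding. Whether the plant then gets less sugar is an open question, but you don't want it hanging over a set of identical sections.

Your trees aren't roses, so rehearse. Feed a few for the fortnight, with 200 mM sucrose wicks for comparison, and uncover every centimeter of cotton. If you see no crystals, carry on.

If you do see them, use the compound leaf. Keep its lowest two leaflets, cut the central stalk, called the rachis, and plunge the tip straight into a supported 1.5 mL reservoir. Keep it under the liquid, and trim half a centimeter after a week. Your mannitol controls get the same handling.

Now, neither clean cotton nor a submerged stalk proves delivery. For that, make roughly 3% of your sucrose ¹³C-sucrose. On days four and eight, look for stem enrichment above trees fed water the same way. Do that before telling anyone that sugar had no effect.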